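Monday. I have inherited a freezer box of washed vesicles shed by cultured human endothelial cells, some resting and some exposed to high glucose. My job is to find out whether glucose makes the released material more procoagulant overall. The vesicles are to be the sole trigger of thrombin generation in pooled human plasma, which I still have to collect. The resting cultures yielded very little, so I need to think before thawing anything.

Most people would first drop corn trypsin inhibitor and phospholipid, then accept anything above the blank. I will drop both, since they hide vesicle activity. But the plasma's tissue factor pathway inhibitor (TFPI) would still damp my resting samples. Their curves could start late, disagree between duplicates and never finish, leaving no endogenous thrombin potential and an overestimated peak. Discarding them would cost me my baseline.

So I need to block TFPI. I will give thawed plasma 15 minutes at 37°C with inhibitory anti-human TFPI antibodies, titrating from a starting concentration of 100 µg/mL. Calibrator wells get that plasma too. Each test well takes 70 µL plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. After warming for 10 minutes, I add calcium and fluorogenic substrate and read for 90 minutes.

With that brake removed, background matters, so I am ordering low-contact-activation citrate tubes for the pool. The evidence is limited and concerns blood-derived vesicles. My first plate must therefore show flat treated blanks and complete resting-cell curves.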